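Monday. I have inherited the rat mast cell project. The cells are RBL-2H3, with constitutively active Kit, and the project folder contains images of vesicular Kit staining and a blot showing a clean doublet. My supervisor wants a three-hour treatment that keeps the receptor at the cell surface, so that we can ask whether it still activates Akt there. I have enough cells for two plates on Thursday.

What happens to the receptor if I close its normal entrance? Mutant Kit usually enters through clathrin-coated pits and is broken down slowly. With those blocked, it appears to enter through rafts, gain more ubiquitin and be destroyed faster. Three hours is enough for a visible loss, which I could mistake for an effect of location on Akt. I need to close both entrances and show that the receptor survives.

First, I will dissolve Pitstop 2 and filipin in DMSO, making the filipin that morning and wrapping it in foil.

Each plate gets four conditions: vehicle, 50 µM Pitstop 2, 1 µg/mL filipin, and the two together. Both drugs go in at time zero and stay for three hours at 37 °C.

I will fix the first plate in 4% paraformaldehyde for 20 minutes, permeabilise, and stain for Kit and transferrin receptor. I will lyse the second and blot for both receptors and PI3K p85, running the gel far enough to separate mature Kit at about 160 kDa from immature Kit at about 145 kDa.

The deciding number is mature Kit divided by p85, relative to vehicle. I expect it to drop with Pitstop 2, hold with filipin and be rescued by the pair. I can claim retention only if that preserved band comes with staining at the cell edge. If rescue fails, I will titrate filipin while watching membrane integrity, and consider whether serum is soaking up the drugs.

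After that I can read phospho-Akt over total Akt, checking the filipin lane for cholesterol effects.

Support for the rescue is only qualitative and comes from mouse cells, and other labs' experience is mixed. Thursday's run has to tell me whether it works in ours.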